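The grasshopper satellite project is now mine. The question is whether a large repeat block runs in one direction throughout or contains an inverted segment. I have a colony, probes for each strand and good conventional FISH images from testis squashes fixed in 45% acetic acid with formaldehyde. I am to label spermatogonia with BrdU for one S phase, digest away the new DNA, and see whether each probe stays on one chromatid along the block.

I would read a consistent patch on the opposite chromatid as an inversion, so I must avoid anything else that could put probe there. The existing fixative could. Even a short soak in 45% acetic acid can damage DNA enough to give signal with no BrdU present, presumably because exonuclease III starts at acid-made breaks in either strand. Those good conventional images offer no reassurance, since their DNA was deliberately denatured.

I'll start with 4–5 minutes in 13% acetic acid/4% formaldehyde. That means adding 130 µL glacial acetic acid and 250 µL 16% formaldehyde to 620 µL water. At hybridization, I'll heat only the probes.

That concentration comes from experience with fly testis rDNA, and I can't assume it transfers to a grasshopper satellite. My first batch will include an unlabeled animal whose tissue receives everything else, including UV and enzyme. If its satellite is visible, I'll suspect the fixative first and try lower acid levels, looking for an empty control with usable spreads. Only then will I interpret repeat direction.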